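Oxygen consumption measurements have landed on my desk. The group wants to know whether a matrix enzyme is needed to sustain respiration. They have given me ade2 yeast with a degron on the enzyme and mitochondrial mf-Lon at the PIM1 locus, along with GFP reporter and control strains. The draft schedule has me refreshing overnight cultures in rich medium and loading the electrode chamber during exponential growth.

I should shift the cells to low adenine before measuring respiration. While ade2 cells have ample adenine and divide quickly, mf-Lon leaves its target largely intact, so the enzyme could wrongly look dispensable. I will grow them in synthetic medium with 50 mg/L adenine to OD600 1.2–1.5, wash, and resuspend near OD600 3 with 1% glucose and 0–2 mg/L adenine. After about four hours, once imaging confirms reporter loss, I will measure oxygen uptake against protease-only and protease-free cells treated the same way.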